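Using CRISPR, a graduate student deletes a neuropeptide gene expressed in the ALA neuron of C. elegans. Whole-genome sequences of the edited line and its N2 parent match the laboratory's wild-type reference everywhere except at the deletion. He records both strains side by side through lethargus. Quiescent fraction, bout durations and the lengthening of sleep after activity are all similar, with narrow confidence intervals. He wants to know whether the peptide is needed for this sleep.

He should report the negative result from the comparison he has already made.

**Question 1. When can normal sleep totals mislead?**

They can mislead when a strain carries a second variant that suppresses its defect. The stock-center ceh-17(np1) strain, for example, contains fln-2(ot611) and shows reduced quiescence only after outcrossing. Such a stock needs genotyping, backcrossing and a test of whether longer motion bouts lead to longer sleep, a response that is impaired in ceh-17 mutants before and after crossing.

**Question 2. Does that concern apply to his line?**

It does not. He made the deletion directly in the control strain, and sequencing shows a shared wild-type background. There is no extra variant for backcrossing to remove, so comparing the strains already isolates the deletion.

**Question 3. What should his conclusion say?**

He should give each difference with its confidence interval, treating animals as the independent units, and state that the peptide is not detectably required for lethargus sleep under these conditions. That conclusion does not extend to ALA as a whole or to stress-induced sleep.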